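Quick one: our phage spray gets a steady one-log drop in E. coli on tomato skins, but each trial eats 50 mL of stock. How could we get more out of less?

I'd first shrink the area you treat, because much of a spray usually misses or runs off. Cut 2 × 2 cm skin coupons, or mark patches on whole fruit, and use a small fine-mist pump at roughly 5 to 10 µL per cm². Thirty coupons then need about 1 mL on target, or perhaps 3 to 5 mL with priming and overspray. Weigh a coupon before and after spraying so you can match your current deposited dose.

Then try these, in order:

- Test the stock neat, 1:3 and 1:10 at the same volume. If the drop holds, you have been using more phage than you need. Around 10⁷ to 10⁸ PFU per cm² is a reasonable target.
- Keep the surface wet longer, since phage stop reaching cells once it dries. Try 30 to 60 minutes in a humid box, with matching controls because moisture also helps E. coli.
- Add 0.01 to 0.05% Tween 20 so droplets spread across the wax. Check that the titer holds, and put it in the control spray too.
- Dilute in SM buffer or another chlorine-free diluent, and rinse off any sanitizer, which can inactivate phage.

One trial with three dilutions, with and without Tween, in triplicate takes 18 coupons plus controls. Include your present method once as a benchmark. Pellet and wash recovered cells before plating, so carried-over phage doesn't inflate the kill.

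For routine comparisons, pipetting 20 µL onto the inoculated spot is cheaper still, though you should confirm the winners by spraying whole fruit. If you also want more than one log and extra phage doesn't help, retest a few survivors. Resistant ones call for a cocktail, while sensitive ones point to coverage or wet time.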